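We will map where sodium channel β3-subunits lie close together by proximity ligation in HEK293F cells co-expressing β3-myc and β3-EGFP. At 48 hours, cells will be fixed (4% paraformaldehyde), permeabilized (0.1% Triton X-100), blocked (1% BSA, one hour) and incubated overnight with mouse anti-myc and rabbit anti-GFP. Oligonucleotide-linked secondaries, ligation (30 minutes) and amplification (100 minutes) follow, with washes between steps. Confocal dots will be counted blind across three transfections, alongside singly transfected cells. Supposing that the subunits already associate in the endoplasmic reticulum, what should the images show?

Let's follow one pair of subunits. Both are inserted into the endoplasmic reticulum (ER) membrane, where we suppose they associate. They can then stay there, travel through the Golgi to the surface, or be degraded. At 48 hours synthesis is continuing, so fixation should catch pairs all along that route.

Could we lose the internal pairs during preparation? Triton extracts lipid, but paraformaldehyde has already crosslinked the proteins in place, and permeabilization gives the antibodies access to internal membranes. Extraction would have to remove nearly the whole ER pool to leave a surface-only picture, which is unlikely.

Next, we need one myc and one GFP within roughly 40 nm. Pairs with matching tags stay invisible, and antibody binding and ligation miss many others. Those losses lower the count without erasing a compartment. The amplified DNA remains tethered to its probe, so each dot stays near its source through the washes.

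Could crowding create dots without association? With overexpressed membrane proteins it could contribute appreciably, and singly transfected cells test only antibody background. That limits what the dots prove, but it doesn't change where associated subunits should appear.

We should therefore see dots throughout the cytoplasm of co-expressing cells, following the reticular and perinuclear EGFP signal and sparing the nuclear interior, with some at the surface as pairs are exported. Singly transfected cells should be almost blank. This would be consistent with association in the ER, and an ER marker would confirm the location.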